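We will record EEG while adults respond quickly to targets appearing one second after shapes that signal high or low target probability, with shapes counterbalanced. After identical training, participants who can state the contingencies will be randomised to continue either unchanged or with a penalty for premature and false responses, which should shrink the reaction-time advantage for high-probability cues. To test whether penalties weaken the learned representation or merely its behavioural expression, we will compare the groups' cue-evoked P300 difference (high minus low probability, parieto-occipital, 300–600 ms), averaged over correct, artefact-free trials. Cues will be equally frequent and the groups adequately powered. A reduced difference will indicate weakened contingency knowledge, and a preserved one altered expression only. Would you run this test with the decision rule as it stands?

For this rule to work, I need comparable groups, a fairly measured P300 difference, and a difference that changes when knowledge changes and only then.

Identical training followed by randomisation gives me comparable starting knowledge. Counterbalancing and equal cue frequencies remove shape and rarity effects, and power is covered. The window closes 400 ms before the target, so target-evoked activity cannot contaminate it. Keeping only correct trials could select differently between groups, although that would matter only with appreciable error rates.

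What I haven't been given is a reason to treat this P300 as a readout of knowledge alone. It precedes the response, but its amplitude also depends on attention and on the cue's relevance to action. Anticipatory slow potentials can begin within 300–600 ms too. Those are the very processes a penalty should alter.

Suppose I'm a penalised participant who remembers the probabilities perfectly. Acting early now costs me, so I rely less on the shapes and wait for the target. My reaction-time advantage shrinks, my P300 difference may well shrink with it, and the rule declares my knowledge weakened. Conversely, the penalty might make me attend more closely to the cues, sustaining the difference despite poorer knowledge. Either EEG outcome therefore fits either explanation, and more participants would not separate them.

Does the awareness screen rescue this? It establishes knowledge before the penalty, whereas I need to know what survives afterwards, measured when caution offers no advantage.

So I would not use the rule as it stands. I would run the experiment with graded, accuracy-rewarded probability estimates for each shape, collected before randomisation and again at the end without time pressure or penalties. I would judge explicit contingency knowledge from the group difference in their change, and interpret the P300 as showing how penalties affect cue processing.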